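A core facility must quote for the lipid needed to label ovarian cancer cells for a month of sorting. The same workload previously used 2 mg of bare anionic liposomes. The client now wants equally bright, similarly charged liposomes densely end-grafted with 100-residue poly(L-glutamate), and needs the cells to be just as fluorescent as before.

**Most people would quote 2 mg. Why is that risky?** Dense poly(L-glutamate) grafts can shield liposomes, cutting relative association, r, to about 0.1.

**What should the quote cover?** Allow 2 mg divided by r, or about 20 mg, plus a pilot. This extrapolates from one ovarian line, so compare background-subtracted signal per dose against bare particles in the client's cells, below saturation.

**Would every coating need this allowance?** No. Adsorbing poly(L-glutamate) over poly(L-arginine) can increase association tenfold, and grafted hyaluronan can improve uptake in CD44-rich liver cancer cells.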